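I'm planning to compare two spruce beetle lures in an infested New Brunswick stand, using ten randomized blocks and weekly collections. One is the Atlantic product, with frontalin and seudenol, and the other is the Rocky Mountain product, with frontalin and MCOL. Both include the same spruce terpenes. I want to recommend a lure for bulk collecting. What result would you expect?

Patchy beetle density would be the usual objection, but your randomized blocks deal with it.

Notice instead that both candidates come off the shelf and share a core ingredient. When a signal varies among populations, all the standard versions may miss the local one, and a contest between them can't reveal that. Nor can it question anything they have in common.

Your shared ingredient is frontalin, and neither product pairs MCOL with seudenol as eastern beetles do. I'd expect modest catches from both, and you could end up recommending the better of two weak lures.

Add a treatment built from local pheromone production: MCOL, seudenol and the same terpenes, without frontalin. Expect about four to eleven times the Atlantic catch, probably because of the closer match, although the evidence is still slight. Add that blend with frontalin as a fourth treatment, keeping traps at least 15 m apart. Comparing those two should tell you whether the gain comes from dropping frontalin or from combining the other two pheromones.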